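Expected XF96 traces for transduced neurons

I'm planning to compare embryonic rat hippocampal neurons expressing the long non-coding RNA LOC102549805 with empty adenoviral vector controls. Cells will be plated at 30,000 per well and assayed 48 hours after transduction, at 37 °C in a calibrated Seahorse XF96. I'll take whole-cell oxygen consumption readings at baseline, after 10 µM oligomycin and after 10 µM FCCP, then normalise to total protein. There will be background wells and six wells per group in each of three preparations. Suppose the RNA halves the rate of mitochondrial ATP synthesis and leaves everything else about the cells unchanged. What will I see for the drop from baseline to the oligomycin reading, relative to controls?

Let's write baseline oxygen use as three parts: ATP-linked respiration, proton leak and non-mitochondrial consumption. The instrument sees all three, so could the last mislead us? It would have to change on oligomycin injection, and differently between groups. Here it is unchanged and subtracts out.

Next we ask what else our reagents do. Oligomycin at 10 µM is generous, and blocking the synthase raises membrane potential and therefore leak, so the drop slightly understates ATP-linked respiration. That could shift our ratio modestly, but leak would have to be unusually large to hide a halving. FCCP at 10 µM may well depress respiration in neurons and needs titrating, but it arrives after the readings we need. Both groups share the vector and injection solvent.

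Finally, any protein coating or residual medium protein can inflate the normalising signal. With equal cell mass and identical handling, that scales both groups alike.

So we should see a drop about half as large as in controls. The RNA-expressing neurons will start lower and fall to about the same oligomycin plateau. For illustration, if controls fall from 100 to 30, they would fall from roughly 65 to 30.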